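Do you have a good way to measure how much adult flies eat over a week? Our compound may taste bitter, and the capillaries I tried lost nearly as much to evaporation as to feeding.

I'd use consumption-excretion (Con-Ex), which measures dye eaten in solid food, so evaporation hardly matters.

- Put 1% FD&C Blue No. 1 in your usual food, with compound or vehicle, in a small feeder cap. Use 10 to 15 flies of one sex per empty vial and about eight vials per group.
- Change vials and caps every 24 to 48 hours through the week. Rinse the excreta into 3 mL of water, keeping food out, and read at 630 nm against standards.
- At the end, homogenize the flies and add their internal dye, subtracting an undyed blank.

Include a 10 mM quinine group to confirm that you can detect aversion. If you need capillaries for a choice test, use a mineral oil overlay, a humid box and fly-free controls.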